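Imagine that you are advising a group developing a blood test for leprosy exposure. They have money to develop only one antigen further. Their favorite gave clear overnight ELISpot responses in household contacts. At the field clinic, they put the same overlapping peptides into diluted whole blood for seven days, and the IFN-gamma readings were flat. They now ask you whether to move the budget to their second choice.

Tell them to hold that decision. Dividing T cells need stimulation for days, and enzymes in blood probably chew up short peptides too soon, so a good antigen can look useless. Have them repeat the week with low-endotoxin recombinant protein at 5 µg/mL, treating both candidates alike. If they have only peptides, they should stay with overnight assays. Now, the support for this is thin, and not every lab sees it. So have them try a known antigen in both forms, at both times, in exposed and unexposed people, and look for peptide responses that appear only overnight.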